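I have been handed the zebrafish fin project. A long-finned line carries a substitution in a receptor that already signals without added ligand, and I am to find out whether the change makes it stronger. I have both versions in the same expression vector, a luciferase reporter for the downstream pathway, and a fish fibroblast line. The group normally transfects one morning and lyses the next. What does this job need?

The light I measure comes from overexpressed receptor driving a response that has a ceiling. By tomorrow both versions could reach it, hiding even a threefold difference. Indirect signaling doesn't oblige me to wait. I'll lyse at about 9 hours, and also run twofold receptor plasmid dilutions at 24 hours, holding reporter and total DNA constant. For each condition, I'll divide by the matching empty-vector signal, then take mutant over wild type. Nine hours is only a guess for fish cells, so I'll check that both signals are above baseline and still climbing.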